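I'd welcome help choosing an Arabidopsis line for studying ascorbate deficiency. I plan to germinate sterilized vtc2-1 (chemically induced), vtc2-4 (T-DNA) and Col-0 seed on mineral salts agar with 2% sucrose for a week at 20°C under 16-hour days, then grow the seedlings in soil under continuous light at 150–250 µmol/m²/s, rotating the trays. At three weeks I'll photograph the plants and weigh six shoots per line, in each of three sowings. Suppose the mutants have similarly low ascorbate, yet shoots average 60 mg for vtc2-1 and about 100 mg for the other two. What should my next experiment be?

Backcross vtc2-1 to Col-0 and test whether small size separates from low ascorbate in the F2. Meanwhile, use vtc2-4 as your working line for ascorbate deficiency.

If both mutants are similarly deficient but vtc2-4 grows normally, that degree of deficiency is not enough to explain a 40% loss of shoot mass under your conditions. Chemical mutagenesis leaves many additional mutations, and some can survive several backcrosses, so a second mutation in vtc2-1 is the leading explanation. An effect peculiar to that allele is less likely, and the cross will test it too.

Grow roughly 200 F2 plants alongside both parents under the same regime, genotype them at VTC2, and measure shoot weight and ascorbate. Normal-sized vtc2-1 homozygotes with low ascorbate, together with small plants that are wild type at VTC2, would point to a separate growth mutation. Confirm both classes in the F3. If small size always follows vtc2-1, complement it with wild-type VTC2 to distinguish an effect of the allele from a tightly linked mutation.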